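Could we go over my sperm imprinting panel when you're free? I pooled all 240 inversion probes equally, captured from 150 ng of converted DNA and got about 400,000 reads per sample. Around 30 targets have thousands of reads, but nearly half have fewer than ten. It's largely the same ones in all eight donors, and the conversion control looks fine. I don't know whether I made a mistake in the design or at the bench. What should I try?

This looks like uneven probe efficiency, which is normal in a first equimolar pool, where only about half the targets may be usable. The same failures in eight donors, with good conversion, argue against a bench slip. I'd work through it in this order.

1. Check the design against read counts. Look for low arm melting temperatures after conversion, CpGs or SNPs under the arms, long or CpG-dense gaps and arms from the wrong strand. Also search the raw reads for missing targets, in case alignment is discarding them.
2. Check whether the top 30 map uniquely, and remove any that capture repeats.
3. Rebalance, cutting the strong probes about tenfold and raising the weak ones five to tenfold. Phosphorylate the new pool, including the additions.
4. On two donors, compare that pool with the weak probes alone. Targets that recover only need balancing. If the weak arms are AT-rich, also try hybridising about 5 °C lower.
5. Redesign whatever stays near zero, with two or three probes per region, trying the opposite strand. Use bisulfite amplicons for essential stragglers.

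Deeper sequencing won't economically close a gap this wide. If many reads lack inserts and you use Stoffel fragment and Ampligase, try 5 to 50 nM dNTPs for 16 hours at 50 °C, since more can favour empty circles. This doesn't hold everywhere, so compare target coverage with your current fill.

Before trusting the results, run blood DNA, which should read about 50% at germline imprinted regions. Sperm sits near 0 or 100%, so it can hide a probe's preference for one methylation state, and that preference can itself cause dropout.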